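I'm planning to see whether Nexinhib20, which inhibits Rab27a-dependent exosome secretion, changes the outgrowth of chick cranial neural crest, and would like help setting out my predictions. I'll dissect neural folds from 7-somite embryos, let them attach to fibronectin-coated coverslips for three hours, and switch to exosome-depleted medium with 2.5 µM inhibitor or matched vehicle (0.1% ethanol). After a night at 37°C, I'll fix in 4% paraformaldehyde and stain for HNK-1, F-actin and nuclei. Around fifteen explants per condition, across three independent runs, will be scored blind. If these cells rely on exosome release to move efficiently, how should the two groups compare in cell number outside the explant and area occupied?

Nexinhib20 blocks the interaction between Rab27a and its effector JFC1, interfering with the docking and secretion of vesicles. Migrating cells can use secreted exosomes to support adhesion and stable protrusions, so losing them should make movement slower or less persistent. Because you add the drug after attachment, both groups start with an equal footing on the fibronectin.

If the cells rely on this secretion, expect a smaller area of HNK-1-positive outgrowth with inhibitor, with cells bunched nearer the explant and probably fewer outside it. Area should be the more sensitive measure. Cells can still delaminate and cross the explant edge while travelling poorly, so a smaller area with little change in number would also fit.

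Could cell death give the same picture? Ethanol at 0.1% is generally well tolerated and is present in both groups, so it won't explain a difference. The inhibitor would have to kill a substantial share of the cells to account for a clear loss of outgrowth. Killing on that scale should leave condensed or fragmented nuclei, collapsed actin and deteriorating explants, which your existing stains can reveal even if some dead cells wash away. With intact nuclei and healthy explants, reduced spread is reasonably read as impaired migration.

Record both measures per explant, allow for explant size, and compare inhibitor with vehicle within each of the three runs. Your main prediction is a more compact halo of crest cells.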